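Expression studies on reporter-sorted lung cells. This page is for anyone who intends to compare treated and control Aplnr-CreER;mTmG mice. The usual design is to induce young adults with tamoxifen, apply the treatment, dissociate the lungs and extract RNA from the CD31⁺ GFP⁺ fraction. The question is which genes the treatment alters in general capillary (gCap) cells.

The detail to notice is that only the driver selects for capillaries, since CD31 stains all endothelium. Aplnr-CreER labels mostly gCap cells in mouse lung, but also some arterial and venous cells.

1. Record the sample as gCap-enriched Aplnr-lineage endothelium. Capillary markers cannot justify a purer name, because the labeled minority shares many of them.
2. Fix age- and treatment-matched reporter tissue with every cohort. Bulk RNA keeps no record of which vessel supplied a transcript.
3. When carryover could change your conclusion, try CD157⁻ and Kit-high gates first. Validate their purity and yield in both groups, because Kit-high may exclude activated gCap cells.
4. Locate the key transcripts in the sections, identifying veins and arteries by anatomy with Slc6a2 and αSMA staining. This step matters most, since a strong change in a few cells can resemble a modest change in all of them.
5. Write "gCap response" for changes seen in labeled capillaries, and report changes confined to veins or arteries under those vessels' names.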